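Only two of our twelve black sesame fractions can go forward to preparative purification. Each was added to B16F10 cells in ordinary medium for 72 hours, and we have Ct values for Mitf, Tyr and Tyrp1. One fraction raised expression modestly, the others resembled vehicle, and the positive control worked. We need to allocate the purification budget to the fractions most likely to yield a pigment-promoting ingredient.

As a simple model, write expression as E = B + D + A × S, where B is baseline, D is direct induction, S is keratinocyte-type signal and A is its amplification. Monoculture makes S nearly zero, so fractions that increase A remain invisible. The positive control brings its own stimulus and cannot expose this gap.

Before spending, therefore, make S small but nonzero. Repeat all twelve with the highest αMSH concentration that has no measurable effect alone, trying 0.2 nM first. Rank by 2^(−ΔΔCt) against that αMSH-only control, then confirm the leaders by measuring melanin.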